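A microbiologist expects a charged product to stay inside cells. However, engineered bacteria fed fluoride release most of their fluorinated sugar phosphate, possibly through damaged membranes. Harvesting only the cells throws away the evidence that the pathway works.

A fly geneticist similarly expects purified mitochondria to concentrate a mitochondrial damage marker. In parkin mutants, purification conceals most of its accumulation, probably because the swollen, broken organelles separate into unwanted fractions. Both workers keep the sensible-looking portion while their target goes elsewhere.

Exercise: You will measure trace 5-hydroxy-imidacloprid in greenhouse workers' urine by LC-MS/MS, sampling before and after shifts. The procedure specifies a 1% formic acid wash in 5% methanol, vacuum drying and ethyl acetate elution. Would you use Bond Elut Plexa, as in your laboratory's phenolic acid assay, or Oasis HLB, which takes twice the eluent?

Solution: Here too, only one fraction is analysed, and anything with different affinities goes uncounted. The eluate corresponds to the harvested cells or mitochondria, and the washings and spent cartridge to their discards. A poor match would understate workers' exposure.

The direction is an empirical matter. With these solvents, Plexa loses most of this polar neutral, while HLB recovers nearly everything. For 4′-hydroxy-3-phenoxybenzoic acid, HLB loses about 90% and Plexa works well, so neither is universally better.

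Choose HLB, confirming it against Plexa in pooled urine. For each, prepare blanks and triplicate spikes before and after extraction. Calculate recovery as 100 × before area / after area, for this and every later analyte, before fixing spike levels.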